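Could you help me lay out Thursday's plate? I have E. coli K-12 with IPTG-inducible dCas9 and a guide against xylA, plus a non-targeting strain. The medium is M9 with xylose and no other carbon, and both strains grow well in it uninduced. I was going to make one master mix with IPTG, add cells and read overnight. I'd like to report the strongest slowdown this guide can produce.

That quick run could understate your guide, giving a minimum growth rate nearly double what you could reach by inducing cells already growing on xylose. Early IPTG may hand the culture to its least repressed members. Neither that explanation nor the benefit for xylA is established, so keep a few wells on your original schedule.

For the rest, wash uninduced exponential cells, resuspend them at OD600 0.1 in M9 xylose and load 180 µL per well. Read at 15-minute intervals. As soon as the log plot rises steadily, add 20 µL of tenfold IPTG, or water for uninduced controls. Make sure blank-corrected OD can still increase more than eightfold, since the existing isomerase has to thin out. Run for 24 hours or longer, and expect a delayed response.

Report the lowest rolling slope of ln(blank-corrected OD) after induction, alongside the pre-induction slope and that of the induced non-targeting strain at matching density. Final OD may show nothing. Confirm that glucose restores growth, and raise dCas9 expression if both schedules fail.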